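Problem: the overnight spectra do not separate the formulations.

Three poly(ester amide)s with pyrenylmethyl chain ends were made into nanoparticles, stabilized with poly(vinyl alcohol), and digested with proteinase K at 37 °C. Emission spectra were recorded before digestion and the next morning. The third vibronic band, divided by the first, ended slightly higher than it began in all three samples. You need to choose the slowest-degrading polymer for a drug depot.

Repeat the digestion as a time course and rank the polymers by when the ratio peaks. Although you might expect a fall as pyrene leaves an oily core, these intact particles already read a water-like 0.61 or so. Cleavage raises that to about 0.67–0.69. It can then slip back toward 0.65, so overnight values can agree despite very different rates.

1. Excite at 339 nm, check the band maxima, and calculate R = I(387 nm)/I(376 nm), always at one temperature.
2. Measure each intact dispersion. Confirm its direction of response with 2 mM NaOH for 24 hours at 37 °C.
3. Add enzyme and check that R does not jump. Read every few minutes initially, then regularly until it settles.
4. Plot R(t) − R(0) beside an enzyme-free control, expecting a rise of 0.03–0.08.
5. Choose the polymer that peaks last.

The peak comes before completion, so do not convert R into percent degraded. The evidence covers few polymers, so check yours with light-scattering count rates at fixed settings and confirm cleavage by mass spectrometry.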